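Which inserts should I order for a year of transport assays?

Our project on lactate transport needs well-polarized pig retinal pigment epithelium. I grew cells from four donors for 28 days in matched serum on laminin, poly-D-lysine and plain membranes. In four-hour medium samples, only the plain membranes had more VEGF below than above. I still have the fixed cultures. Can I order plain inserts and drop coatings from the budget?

Ordering now could commit your transport work to the wrong surface. Four-hour VEGF can look even or apically biased on coatings although the cells are correctly polarized.

Cryosection your fixed membranes, stain for bestrophin-1 and nuclei, and image at about 63×. Calculate (basolateral summed intensity/signal area) ÷ (apical summed intensity/signal area). Properly oriented cells score above one. Buy the surface with the highest donor-averaged score, even if VEGF disagrees. If the gaps are within donor variation, let resistance, epithelial morphology and culture success decide your order.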